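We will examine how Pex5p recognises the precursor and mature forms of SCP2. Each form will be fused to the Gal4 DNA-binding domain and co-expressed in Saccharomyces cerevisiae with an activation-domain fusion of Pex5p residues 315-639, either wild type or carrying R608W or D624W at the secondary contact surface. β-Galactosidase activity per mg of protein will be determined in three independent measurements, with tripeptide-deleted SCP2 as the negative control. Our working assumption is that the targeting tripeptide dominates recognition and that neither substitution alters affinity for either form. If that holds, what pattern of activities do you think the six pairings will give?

The two-hybrid method relies on soluble partners that reach the nucleus with their binding surfaces exposed. SCP2 and the Pex5p receptor domain are both soluble, and the conventional placement of Gal4 at the amino terminus leaves the essential carboxy-terminal AKL tripeptide free.

One concern is that this bait carries a peroxisomal signal in a cell with its own Pex5p, which could compete for it or divert it from the nucleus. To abolish the signal, that would have to remove nearly all the bait. Gal4 supplies nuclear targeting, peroxisomal capacity is modest in glucose-grown yeast, and little bait is needed to occupy the reporter promoter. Any loss should also be similar across pairings, since all carry the same tripeptide.

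A second concern is that the precursor's presequence might redirect the fusion or be cleaved, separating SCP2 from Gal4. However, it is internal in this construct, where it should be a poor targeting signal, and S. cerevisiae lacks the mammalian peroxisomal processing protease. A large difference between the baits is therefore unlikely.

Finally, the tryptophan substitutions could reduce prey abundance, or a saturated reporter could conceal modest affinity changes. Surface substitutions that preserve binding are unlikely to cause major instability, and saturation would not alter a prediction of equality, although it limits what equality proves.

Under the stated assumption, all six pairings should give clear, broadly similar β-galactosidase activities. R608W and D624W should resemble wild type with both precursor and mature SCP2, while tripeptide-deleted SCP2 should remain near background.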